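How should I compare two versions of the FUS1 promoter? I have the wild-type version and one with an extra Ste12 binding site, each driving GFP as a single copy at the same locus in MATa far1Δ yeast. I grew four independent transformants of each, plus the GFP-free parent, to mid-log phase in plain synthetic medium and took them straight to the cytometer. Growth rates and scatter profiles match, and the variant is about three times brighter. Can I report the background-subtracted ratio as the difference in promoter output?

**Best answer:** Yes, that ratio is the right measure here.

A threefold difference needs more care when it comes from comparing pheromone-treated cells with untreated ones. In sensitized strains, activating the pathway can raise reporter protein per cell about three- to fourfold even from constitutive promoters. That increase tracks dose, requires Ste12, and survives FAR1 deletion, so people doing that experiment must normalize to side scatter and compare with constitutive reporters.

Your cultures went from plain medium to the instrument without receiving pheromone. They also share a background and have matching scatter, so there is no treatment-driven boost to remove. You can use the standard analysis.

1. Apply the same debris and single-cell gates to all samples, and confirm that they were acquired with the same detector settings and are on scale.
2. Take the median GFP fluorescence of each culture in linear units.
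3. Subtract the median of the GFP-free parent from each value. This is the step most likely to affect your answer, because basal FUS1 expression is low and autofluorescence pulls the ratio toward one.
4. Check that the wild-type signal is clearly above background, since a denominator close to zero makes the ratio unstable.
5. Average the subtracted values for each construct, and divide the variant's mean by the wild type's mean.
6. Calculate a confidence interval using the independent transformants as replicates, including the uncertainty in both means. The individual cells in a tube are not independent biological replicates.

Show the value for each transformant, and state that the variant gives about threefold higher basal reporter expression under these growth conditions. Because the reporter, locus, copy number, and host are the same, it is reasonable to attribute that difference to your change in the promoter.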